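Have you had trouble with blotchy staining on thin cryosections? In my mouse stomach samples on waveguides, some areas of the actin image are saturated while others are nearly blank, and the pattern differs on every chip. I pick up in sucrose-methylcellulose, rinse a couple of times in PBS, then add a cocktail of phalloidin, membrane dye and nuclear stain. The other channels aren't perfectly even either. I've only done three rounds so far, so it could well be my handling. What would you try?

My best bet is leftover sucrose-methylcellulose. A couple of quick rinses can leave a patchy film that blocks dye in some places and traps it in others, which would explain why all the channels are uneven. Methylcellulose dissolves best in the cold, so try three 10-minute washes in generous volumes of ice-cold PBS before staining. If the sections are gelatin-embedded or still patchy, follow with 20 to 30 minutes in PBS at 37 °C.

If that doesn't cure it, these are the next things I would look at:

- The sections may be drying or only partly covered during staining. Keep them wet from the first wash onwards, and use enough solution to cover them fully, typically 50 to 100 µL, in a humid box.
- Folds or lifted areas may lie outside the evanescent field and look blank. Use freshly plasma-cleaned chips coated with 0.01 to 0.1% poly-L-lysine, and pipette beside the tissue.
- Multimode waveguides can produce stripes or speckle. Scan the coupling position and average the frames to even this out.
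- The membrane dye may be aggregating, so dilute it fresh. If it is CellMask, pairing it with phalloidin can also leave dense bright spots of actin label on the waveguide, though that wouldn't explain blank areas. Staining in sequence may not prevent this, so leave the membrane dye off one chip and use phalloidin at about 1:100 for 20 to 30 minutes. If the spots go, keep the two stains on adjacent sections on separate chips.

The quickest way to separate these is to view the same field in epifluorescence, which you can do on an existing chip. Blotches in both modes point to washing or staining. If they appear only in TIRF, nudge the coupling. A pattern that moves comes from the illumination, while one that stays suggests poor contact or deposits on the chip.

Stomach also has real contrast, since smooth muscle and parietal cell canaliculi are very rich in actin. Check whether the bright areas follow the anatomy, and take a short and a long exposure if they do.

Next round, process neighbouring sections with the old and new washes, plus one on a coverslip. If only the coverslip stains evenly, concentrate on the chip surface.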